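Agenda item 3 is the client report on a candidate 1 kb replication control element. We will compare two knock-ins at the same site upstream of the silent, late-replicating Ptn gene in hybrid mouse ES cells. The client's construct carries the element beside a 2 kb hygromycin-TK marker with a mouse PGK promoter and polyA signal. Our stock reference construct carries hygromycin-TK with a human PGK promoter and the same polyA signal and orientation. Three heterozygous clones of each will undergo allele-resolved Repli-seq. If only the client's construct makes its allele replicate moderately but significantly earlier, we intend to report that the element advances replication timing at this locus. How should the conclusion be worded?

I want to be sure what actually differs between these two alleles. The insertion site, marker coding sequence, polyA signal and orientation are shared, so disruption of the locus and hygromycin selection should largely cancel. The untargeted homologue controls for cell state and sample processing, while three clones make a clonal accident less likely. Strain differences in timing are manageable by comparing the same parental allele. An extra kilobase of DNA is unlikely to matter through length alone.

The marker is there for selection, but it is also an active transcription unit placed in a silent, late-replicating domain. Transcription and the chromatin opening around a promoter can themselves advance replication. The reference would account for that if its promoter were the same, yet one construct uses mouse PGK and the other human PGK. They share a name and a job while differing in sequence, factor binding sites and potentially strength in mouse ES cells.

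Could that difference plausibly produce the whole result? A moderate advance is just the size I could imagine from a more effective promoter, with the other falling below the level needed to shift the domain. Survival in hygromycin only shows that both make enough enzyme. Even equal marker RNA would not exclude a difference in promoter chromatin, and more clones would simply reproduce the confounding.

I don't know that the mouse promoter is responsible, but every allele carrying the element also carries it, so this comparison cannot separate them.

I would write: "The construct containing the candidate element and mouse PGK-driven marker moderately advanced replication at Ptn relative to the human PGK reference. The promoter difference could account for this effect, so attributing it to the element requires a matched mouse PGK construct lacking the element." I am sure this limit on attribution is warranted, though the promoter's contribution remains an unproven risk.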